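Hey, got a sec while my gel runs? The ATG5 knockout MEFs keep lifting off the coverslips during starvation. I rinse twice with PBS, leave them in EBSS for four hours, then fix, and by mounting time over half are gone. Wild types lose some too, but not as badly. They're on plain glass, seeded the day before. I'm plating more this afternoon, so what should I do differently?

Coat the coverslips and drop the PBS rinses. Cells grip plain glass poorly after one night, and calcium-free PBS followed by hours without serum loosens them further. Since your wild types lift too, adhesion is probably the main problem.

1. Coat with fibronectin at 10 µg/mL in PBS for an hour at 37 °C. If you have none, use 0.1% gelatin for 30 minutes. Treat both genotypes alike.
2. Seed for 60 to 70% confluence at starvation, as crowded MEFs peel off in sheets. Give them two days if you can, starting at roughly 15,000 cells per well of a 24-well plate.
3. Check that your EBSS contains calcium and magnesium, since it is sold both ways. Use it warm for both rinses, pipetting down the wall and avoiding the vacuum line.
4. Starve for two hours if your readout allows. That is plenty for LC3 puncta, and ATG5 knockouts tolerate starvation poorly, so some of your extra loss may be death.
5. Fix without rinsing by adding an equal volume of warm 8% PFA straight to the EBSS for 15 minutes. If you only have 4%, gently pipette off the EBSS and add it immediately.

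Plate a few spares today for one, two and four hours of starvation, plus a full-medium control. Look at them after rinsing, after starvation and after staining. Loss at the rinsing or staining steps points to adhesion or handling. Knockouts that progressively shrink and bleb in EBSS are probably dying, which cleaved caspase-3 staining can confirm. Coating won't cure that, so take the longest time at which they still look healthy, or you'll be imaging an unrepresentative set of survivors.

If they still lift, try amino acid-free medium with 10% dialysed serum. If you just need autophagy induced, 250 nM Torin 1 in complete medium for two hours avoids the rinses altogether.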